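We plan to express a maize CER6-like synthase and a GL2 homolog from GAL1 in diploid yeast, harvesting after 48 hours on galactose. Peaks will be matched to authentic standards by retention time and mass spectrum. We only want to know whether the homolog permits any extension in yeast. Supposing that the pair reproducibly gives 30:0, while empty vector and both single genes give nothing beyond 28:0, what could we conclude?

Most readers would first question the identity of a small late peak, but your standards and spectra cover that.

What catches my eye is that chain length is being judged under one way of expressing the genes, since culture conditions can hide an ability. Maize pairs can halt at 28:0 under your regime and still make 30:0 under GPD, on glucose, at 72 hours. The difference is unexplained.

It misleads, however, only when the argument depends on a missing product. Yours would depend on one that is present. Another regime might yield more of it, or something longer, and your answer would still be yes.

Since you can't count on that result under GAL1, the GPD regime is the safer start. But if the pair alone does give 30:0 under your plan, you could conclude that the homolog enables extension to 30:0 in your yeast system.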